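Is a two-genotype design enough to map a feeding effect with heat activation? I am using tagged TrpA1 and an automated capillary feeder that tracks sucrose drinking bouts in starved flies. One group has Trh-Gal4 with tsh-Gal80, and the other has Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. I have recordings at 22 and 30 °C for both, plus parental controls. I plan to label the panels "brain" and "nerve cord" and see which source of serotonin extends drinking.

Those genotypes do not divide the nervous system cleanly. The flip-out can retain expression in a few brain neurons of the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, and warming will activate them along with the cord. Both panels may therefore include some of the same cells. The SEL neurons matter especially because they seem to be sugar-responsive, although only their position supports that.

Check by co-staining your TrpA1 tag and serotonin in several flip-out flies and counting cells in both clusters. Unless the brains prove unlabeled, call that panel "Trh/tsh neurons (nerve cord, SEL and PLP)" and ascribe longer bouts to the whole set. Keep that label even if the panels show opposite effects, since a small group of brain neurons need not act like the entire brain population.

For mapping, add a selective SEL driver, or suppress the leftover brain expression, verify its loss and see whether the effect remains. Also measure walking, because sustained activation of cord serotonin neurons slows flies and might alter drinking indirectly.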